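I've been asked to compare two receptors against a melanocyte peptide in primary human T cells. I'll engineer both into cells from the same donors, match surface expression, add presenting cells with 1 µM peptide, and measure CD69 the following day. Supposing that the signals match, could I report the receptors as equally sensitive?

Donor variation is the obvious worry, but each donor supplies both arms. What bothers me is the long blind interval, within which a passing difference could come and go. Microscopists tracking PP7 coat protein miss most of its seconds-long visits to RNA when frames are far apart. That rapid exchange is unexplained, so I'm borrowing only the warning about sampling.

My passing event would be one receptor's lead, and missing it would make unequal receptors look interchangeable. In Jurkat cells, the weaker receptor can catch up overnight as CD69 plateaus, hiding a roughly tenfold sensitivity gap visible at four hours. I suspect this in primary cells, but their timing needs checking.

So I could report only that both respond. I'll pilot 2, 4, 6 and 20 hours, with four as my provisional choice, then titrate peptide at a time when the stronger response is clear but still growing.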